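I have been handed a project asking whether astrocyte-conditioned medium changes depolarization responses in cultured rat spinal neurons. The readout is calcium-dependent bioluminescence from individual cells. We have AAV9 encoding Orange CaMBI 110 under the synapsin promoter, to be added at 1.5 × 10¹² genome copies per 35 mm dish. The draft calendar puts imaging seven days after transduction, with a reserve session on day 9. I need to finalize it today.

That is a heavy dose of Orange CaMBI 110 to leave for a week. When overexpressed, this sensor forms puncta, and affected cells stay fluorescent while losing most of their bioluminescence and their response. At this dose, even day 5 may be too late. My reserve session would only be worse.

1. I will move recording to day 4. Backups will be separate batches, transduced on later dates and each imaged on its own day 4.

2. From day 3, I will count punctate cells daily under high-magnification fluorescence. The timing rests on limited qualitative evidence, so my counts will decide for these neurons. I will record when fluorescence is diffuse and a sister dish gives measurable light that increases with potassium.

3. If light is scarce, I will look before postponing. Weak, uniform fluorescence may justify one more day. Puncta mean starting again and imaging sooner, or trying less virus, which may shift the window later.

4. I will mark punctate cells for exclusion before opening their traces, even on day 4. I will report that fraction for each medium, since unequal aggregation could masquerade as a treatment effect.

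5. I will get my signal from 100 µM furimazine, a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures. After baseline frames, I will raise potassium to about 30 mM final.

6. To correct these short recordings for substrate consumption, I will fit unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P, with initial level B₀, plateau P and decay rate k. Each response is L(t)/B(t) − 1, where L is background-subtracted luminescence.

7. I will confirm that diffuse cells brighten while a calcium-insensitive luciferase control hardly moves. The sensor's whole range may be only about threefold, so modest responses will not tempt me to wait longer.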